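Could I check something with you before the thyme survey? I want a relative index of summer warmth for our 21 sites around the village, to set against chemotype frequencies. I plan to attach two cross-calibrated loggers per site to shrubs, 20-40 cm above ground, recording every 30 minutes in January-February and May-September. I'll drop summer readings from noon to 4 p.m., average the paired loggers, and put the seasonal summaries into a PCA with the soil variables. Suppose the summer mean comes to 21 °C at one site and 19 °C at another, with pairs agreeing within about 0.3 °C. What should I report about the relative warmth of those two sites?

If this ranking turned out wrong despite well-matched pairs, I would look for something that both loggers at a site share. The first candidate is the discarded afternoon, since a site could be cool for most of the day yet fierce at its peak. But I am keeping 20 hours out of 24. To cancel a 2 °C lead over those hours, the cooler site would have to be 10 °C hotter throughout the missing four, averaged over the whole summer. That is implausible for sites around one village. Even a 3 °C afternoon reversal would leave a full-day difference of about 1.2 °C in the same direction.

My second candidate is sunshine on the housings, which cross-calibration cannot reveal and which continues outside the excluded window. To create the whole gap, one site's loggers would need roughly 4 °C of extra heating across about ten retained daylight hours, every day. That could happen with bare loggers in sun at one site and shade at the other, so I would shade and mount them alike. However, the close agreement within pairs argues against accidents of placement, and exposure that differs across a whole site is part of the warmth that low-growing thyme experiences.

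I would report that the first site is about 2 °C warmer than the second on this index, well beyond the 0.3 °C disagreement within pairs. I would define it as the May-September mean logger temperature at 20-40 cm, excluding noon to 4 p.m. It is suitable for the PCA as a relative measure of near-ground warmth, though it does not describe peak heat.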